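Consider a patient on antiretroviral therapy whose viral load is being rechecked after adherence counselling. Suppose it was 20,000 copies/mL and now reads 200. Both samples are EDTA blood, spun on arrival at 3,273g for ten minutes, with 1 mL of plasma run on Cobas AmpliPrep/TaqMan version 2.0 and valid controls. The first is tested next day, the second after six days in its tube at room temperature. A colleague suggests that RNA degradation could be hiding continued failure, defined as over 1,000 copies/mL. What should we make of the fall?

The assay amplifies short stretches of HIV RNA, which in plasma is packaged inside virions and shielded from ribonucleases. Those stretches remain measurable even after the virus loses infectivity, so viral load declines only slowly in EDTA samples.

We can then ask how much loss our colleague's explanation needs. For a true value above 1,000 copies/mL to read as 200, more than 80% of the RNA, or 0.7 log, must have disappeared. Explaining the whole fall would take a 99% loss. Six days is longer than the recommended holding time, but at ordinary room temperature we would expect a loss of roughly 0.3 log at most, and often less. Even allowing for that twofold loss, we reach only about 400 copies/mL, leaving room for normal assay variation.

We should therefore accept a real fall of about two logs, to below the failure threshold, consistent with improved adherence. Virus is still detectable, so we continue the current regimen and adherence support, and repeat the viral load at the usual follow-up.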